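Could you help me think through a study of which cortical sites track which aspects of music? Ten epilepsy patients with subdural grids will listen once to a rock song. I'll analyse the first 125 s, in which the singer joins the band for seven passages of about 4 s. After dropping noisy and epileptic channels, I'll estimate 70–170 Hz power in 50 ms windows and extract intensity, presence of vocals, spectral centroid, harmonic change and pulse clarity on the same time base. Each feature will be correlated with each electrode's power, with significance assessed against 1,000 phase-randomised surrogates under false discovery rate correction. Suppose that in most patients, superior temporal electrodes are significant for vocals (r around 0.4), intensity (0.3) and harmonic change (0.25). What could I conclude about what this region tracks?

The interpretation depends on whether the song varies these features independently. When a singer joins a rock band, the mix usually becomes louder, and the sung notes alter the pitch content from which harmonic change is calculated. All three features may therefore rise together during the same 28 s or so. An electrode responding only to the voice would then correlate with all three. Phase-randomised surrogates account for autocorrelation, but do not separate correlated features. Agreement across patients does not separate them either, because everyone hears the same song.

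The size of this effect can be estimated. For a purely vocal response, the expected correlation with another feature is about 0.4 multiplied by that feature's correlation with vocals. Explaining the results entirely would require vocals to correlate at 0.75 with intensity and about 0.63 with harmonic change. These values are high, but possible over a steady accompaniment. Even at 0.5, each feature would inherit a correlation of 0.2, and controlling for vocals would leave partial correlations of only about 0.13 for intensity and 0.06 for harmonic change. Moderate overlap could thus account for most of both effects.

The vocal result also has a limit. Seven short passages are seven entrances of a prominent new sound, so a response to voice cannot be distinguished from a response to any lead instrument entering.

The supported conclusion is that superior temporal high-gamma power follows something that distinguishes the sung passages, most plausibly the voice. Separate tracking of intensity and harmonic change is not established, and both associations will probably shrink considerably once vocals are accounted for. The next step is to inspect the correlations among the five features, then use partial correlations or a joint lagged regression, testing each unique contribution against surrogates. Checking whether intensity and harmonic change still predict power within the roughly 97 s without singing provides a direct test.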